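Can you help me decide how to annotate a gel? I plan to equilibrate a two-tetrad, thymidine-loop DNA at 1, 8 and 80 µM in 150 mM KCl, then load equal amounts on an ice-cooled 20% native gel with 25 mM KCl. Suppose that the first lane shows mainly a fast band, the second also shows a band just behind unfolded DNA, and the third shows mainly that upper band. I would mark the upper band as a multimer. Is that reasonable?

That assignment is sound. A band just behind unfolded DNA is ambiguous when its position is all you have, because some thymidine-loop DNAs that are monomeric in dilute solution also migrate there. In your case, the upper band would progressively replace a fast one as the DNA concentration rises at fixed potassium. That is evidence of association. The ratio between two folds of a single strand would not depend on DNA concentration, and equal loading excludes a simple overloading effect.

Go ahead with the experiment as designed. Let the samples equilibrate fully, make any dilution for loading just before the run, and keep the unfolded control and ladder on the same gel. Take an unsaturated image, measure both bands, and plot the upper band's share of each lane's signal against the concentration used for equilibration.

Use the word multimer, which covers two or more strands, and put the DNA and potassium concentrations in the caption. Mark the lower band as folded monomer and the upper band as multimer, citing the concentration dependence.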